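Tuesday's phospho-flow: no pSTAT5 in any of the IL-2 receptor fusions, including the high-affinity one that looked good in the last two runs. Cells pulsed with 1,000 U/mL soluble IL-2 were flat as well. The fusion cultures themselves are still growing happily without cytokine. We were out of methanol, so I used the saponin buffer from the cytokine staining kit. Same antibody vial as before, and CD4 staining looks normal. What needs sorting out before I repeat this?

The saponin is almost certainly the problem, so get methanol before repeating. Standard pSTAT5 staining needs alcohol permeabilization to expose the epitope on dimerized, largely nuclear STAT5. Your flat IL-2 control points to assay failure, and cytokine-independent growth suggests the fusions still work. CD4 staining doesn't depend on permeabilization.

For the repeat:

1. Wash and rest the cells without cytokine for at least four hours, then pulse the positive controls with IL-2 for 15 minutes at 37°C.
2. Fix immediately in 2% formaldehyde for 10 minutes at 37°C, adding it straight to the cells so the signal doesn't decay during a spin.
3. Pellet, loosen the cells and add ice-cold methanol to 90% while vortexing. Leave on ice for 30 minutes. BD Phosflow Perm Buffer III also works if you can borrow some.
4. Wash twice and stain for 45 to 60 minutes at room temperature. Add PE and APC conjugates after the methanol, which damages them.

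Run control cells with and without IL-2 first. If those are still flat, try fresh IL-2 and fixative, then a new antibody vial. Any promptly fixed cells left from Tuesday are worth putting through methanol and restaining, but record the original run as a technical failure.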